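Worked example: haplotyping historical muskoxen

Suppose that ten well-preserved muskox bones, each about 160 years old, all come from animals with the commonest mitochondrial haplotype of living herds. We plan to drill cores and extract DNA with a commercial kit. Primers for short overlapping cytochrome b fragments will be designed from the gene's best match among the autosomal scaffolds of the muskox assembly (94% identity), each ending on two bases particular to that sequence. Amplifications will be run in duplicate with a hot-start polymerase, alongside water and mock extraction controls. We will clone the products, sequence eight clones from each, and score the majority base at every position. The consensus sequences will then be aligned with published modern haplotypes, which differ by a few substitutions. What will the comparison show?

Start with what the primers will recognise. Cytochrome b is a mitochondrial gene, so a 94% match on an autosomal scaffold is a nuclear copy of mitochondrial DNA, or numt. The primers have been designed from that copy.

Would they amplify the real gene anyway? Mitochondrial templates typically outnumber a nuclear locus by roughly hundreds to thousands of times, which usually protects this kind of experiment. Here, however, both primers in every pair end on two bases particular to the numt. A double mismatch at the 3′ end strongly inhibits extension by an ordinary hot-start Taq, and having one on each primer should outweigh the mitochondrial excess. Well-preserved bones only 160 years old should also retain enough nuclear DNA for short amplicons. Most or all products will therefore come from the numt.

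The controls will not reveal this. The blanks will be clean because the template belongs to the bones, and duplicates will agree because they amplify the same locus. Taking the majority of eight clones removes scattered damage and polymerase errors, but it preserves the numt sequence and would outvote an occasional mitochondrial clone.

A 6% divergence amounts to roughly 70 differences across the 1,140 bases of cytochrome b, or proportionally fewer over a shorter stretch, compared with only a few among modern haplotypes. Aligning the consensuses to the scaffold would expose their source, as would any frameshifts or premature stops. To obtain the real haplotypes, redesign the primers from the muskox mitochondrial genome, with their 3′ ends mismatching the numt.

As planned, the comparison will show ten identical or nearly identical sequences about 6% away from all the modern haplotypes. They will look like a distinct, vanished lineage, even though every animal carried today's commonest haplotype.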